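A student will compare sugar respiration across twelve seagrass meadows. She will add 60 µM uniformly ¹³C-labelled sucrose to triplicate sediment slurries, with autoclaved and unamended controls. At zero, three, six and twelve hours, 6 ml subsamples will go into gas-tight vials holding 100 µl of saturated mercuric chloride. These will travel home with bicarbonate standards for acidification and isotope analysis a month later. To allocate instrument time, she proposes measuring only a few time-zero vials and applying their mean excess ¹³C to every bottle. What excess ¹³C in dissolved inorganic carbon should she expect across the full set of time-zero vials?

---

A time-zero vial should contain almost no excess ¹³C in inorganic carbon if metabolism stops at sampling. Labelled carbonate contaminating the sucrose would give a small, shared offset, and acidification may hydrolyse sucrose but should not appreciably convert it to carbon dioxide. A short handling delay should also contribute little. The proposal therefore depends on whether the slurry stays inactive for a month.

Saturated mercuric chloride is roughly 0.27 M, giving about 4.5 mM in each vial. That is ample for seawater, but these vials contain sediment. Seagrass sediments often hold dissolved sulfide, iron monosulfide and abundant organic matter, which precipitate or bind mercury. Reactive sulfide can reach several to tens of micromoles per millilitre of sediment, against only about 27 micromoles of mercury per vial. A dilute, sandy slurry may be fully poisoned, while a dense, sulfidic one may neutralise its preservative.

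Surviving cells would then have weeks to ferment or respire the sucrose. The addition supplies 720 µM labelled carbon, so converting only a tenth yields 72 µM excess ¹³C. Autoclaved controls would miss this because their cells are already dead, unamended controls lack label, and bicarbonate standards test only storage and measurement.

She should therefore expect potentially large differences among meadows, from near zero to tens or even hundreds of micromolar. Failure at any particular site is uncertain without its sulfide content and slurry density, but the risk is substantial enough to reject a shared mean. Later vials would also keep reacting, so subtraction alone could not rescue the rates.

She should pass every subsample through a 0.2 µm filter into its poisoned vial with minimal air contact, and measure each bottle's own time zero.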